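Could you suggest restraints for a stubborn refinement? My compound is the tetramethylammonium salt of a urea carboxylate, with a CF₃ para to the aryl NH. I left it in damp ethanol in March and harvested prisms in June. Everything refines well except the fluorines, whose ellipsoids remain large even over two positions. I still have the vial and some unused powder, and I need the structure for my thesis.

Hold off on further restraints, because those atoms might be oxygens. Prolonged standing in wet ethanol can convert this kind of CF₃ to COOH, and tighter restraints would only bury the signs. The reaction is poorly documented, so I would test it as follows.

First, submit powder, liquor and rinsed prisms separately for high-resolution negative electrospray. The converted ion will be lighter by 23.998 Da. If you can, also check for loss of the fluorine NMR peak around −60 ppm.

Meanwhile, remove all six fluorine sites and refine again. Carboxyl leaves two difference peaks coplanar with their carbon and the attached ring carbon. Genuine CF₃ leaves three peaks or a circular smear.

Should it be carboxyl, let two oxygens refine freely. Expect about 1.21 and 1.31 Å if protonated, or 1.25 Å each if ionised. Look for an oxygen partner 2.5–2.7 Å away, check the tetramethylammonium count and correct the formula in your thesis. For the intended compound, try growing fresh material quickly in dry solvent.

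Return to your split model only if fluorine is confirmed.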